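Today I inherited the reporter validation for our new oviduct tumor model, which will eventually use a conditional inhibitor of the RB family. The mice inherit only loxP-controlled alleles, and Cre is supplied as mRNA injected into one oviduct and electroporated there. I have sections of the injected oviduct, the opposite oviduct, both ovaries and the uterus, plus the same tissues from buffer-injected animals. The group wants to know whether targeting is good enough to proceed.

Do I need more organs? I would if these were Pax8rtTA;TetOCre mice. There, every cell inherits a Cre transgene, and thymic epithelium can turn it on without doxycycline even though the oviduct looks clean. Add RB family inhibition and the thymus can grow to a lethal size, which makes untreated thymus an essential sample.

Our animals, however, inherit no Cre. Their only source is short-lived mRNA delivered to one oviduct, so the thymus has no transgene that could leak. The plausible stray recombination is near the injection, and the slides already cover that area.

I will therefore score them as planned. I will co-stain for PAX8 and calculate the fraction of PAX8-positive oviduct cells carrying the reporter in each mouse. Then I will inspect the ovarian surface, uterus and surrounding stroma for local spillover, using the opposite side and the buffer controls to establish background. Consistent labeling confined to the injected oviduct's epithelium will be enough for me to recommend moving on to the tumor allele.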